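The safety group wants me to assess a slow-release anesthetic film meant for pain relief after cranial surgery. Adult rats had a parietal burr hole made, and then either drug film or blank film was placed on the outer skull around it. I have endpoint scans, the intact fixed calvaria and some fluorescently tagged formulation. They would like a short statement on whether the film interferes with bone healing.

Before I call this harmless, I should ask which bone-forming tissues actually see the drug. The outer periosteum does, but the underside may get very little. In mice, that dural side makes over half the repair bone. I don't know the rat proportions, so I'll get them from the blank-film animals.

Each site's share times its fractional loss, summed over sites, gives the total loss. Supposing the outer surface contributes 15%, destroying two thirds of its output costs only 10% overall. With old skull included in the scan, I could easily overlook that.

I'll use the tagged formulation in a few operated rats as a rough guide to exposure, and commit to the exposed sites as primary. Then I'll prepare decalcified H&E sections through each hole, with equal flanks and both faces preserved. Following cement lines and collagen direction, I'll draw outer, edge and dural new bone separately and compare films site by site, counting each rat once.

Any deficit should track exposure. Normal bone where the drug never arrived cannot show that those cells tolerate it.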